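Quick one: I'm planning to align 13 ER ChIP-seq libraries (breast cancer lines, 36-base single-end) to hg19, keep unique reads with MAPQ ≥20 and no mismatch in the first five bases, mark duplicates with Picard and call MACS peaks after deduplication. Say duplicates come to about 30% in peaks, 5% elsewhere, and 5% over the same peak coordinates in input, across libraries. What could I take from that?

A fragment is immunoprecipitated, amplified, sequenced and aligned, then marked as a duplicate if another read shares its start and strand. That label covers both PCR copies and independent fragments that coincide.

Amplification does not know which fragments came from peaks, so it should duplicate peak and background molecules at similar rates. Composition bias could shift this somewhat, but explaining a rise from 5% to 30% would need a strong preference for those sequences, which should also show in input.

At alignment, collapsed repeats could funnel reads from several loci into one, and MAPQ filtering does not catch every such case. These pile-ups would have to supply a large share of peak reads, and they would also raise input duplication at the same coordinates. Input stays at 5%, so they are unlikely to contribute much. The filters discard some reads, but offer no comparable route to a peak-specific excess.

Enrichment does provide one. ER binding concentrates many fragments into a few hundred possible starts, where single-end reads inevitably coincide.

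The reasonable reading is that most duplicates within peaks are independent fragments representing real signal. Taking 5% as the approximate PCR contribution, roughly five-sixths of peak duplicates are coincidental, and deduplication discards about a quarter of the genuine peak fragments, mostly at the strongest sites. Calling peaks after deduplication remains reasonable, but binding strength is better quantified with duplicates retained or corrected for. These are aggregate estimates and cannot identify which individual reads are PCR copies.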